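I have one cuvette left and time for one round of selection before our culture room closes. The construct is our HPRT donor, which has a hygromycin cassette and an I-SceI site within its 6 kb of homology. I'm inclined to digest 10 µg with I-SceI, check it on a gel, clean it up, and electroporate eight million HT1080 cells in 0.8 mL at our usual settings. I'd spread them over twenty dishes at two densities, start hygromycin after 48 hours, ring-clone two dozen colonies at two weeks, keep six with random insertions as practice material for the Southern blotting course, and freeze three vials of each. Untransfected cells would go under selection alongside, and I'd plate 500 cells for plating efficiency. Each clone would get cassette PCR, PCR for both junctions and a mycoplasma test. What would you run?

Cutting within the homology leaves the hygromycin cassette intact and gives you an ends-in targeting vector, so some molecules could recombine into the single HPRT locus of HT1080. Random integration should outnumber those events by a wide margin, though, and you are applying no 6-thioguanine to enrich for them. I would be very surprised if two dozen colonies failed to supply six random insertions.

The DNA has other possible fates. It can recircularize, join into tandem arrays or lose sequence from its ends before integrating. Those events would complicate a targeting experiment, but here they mostly give students more interesting bands. An end can also copy sequence from HPRT and then integrate elsewhere, mimicking targeting on one side. Testing both junctions should expose that, and you can pass over any clone positive for either. Unintegrated DNA should largely dilute away over two weeks of growth, so it is unlikely to sustain a colony.

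Colony yield is less predictable. If half the cells survive and one in ten thousand to one in a hundred thousand becomes stably resistant, you would have roughly 40 to 400 colonies. Those frequencies are guesses, but twenty dishes at two densities should give pickable colonies across that range. Plating straight after the pulse keeps sister cells together, so separate colonies should generally be independent insertions. The untransfected dishes will reveal incomplete killing, and the gel will catch a failed digest before you commit the cuvette.

I would run it exactly as you describe, keeping six healthy, mycoplasma-free clones that are positive for the cassette and negative at both junctions.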